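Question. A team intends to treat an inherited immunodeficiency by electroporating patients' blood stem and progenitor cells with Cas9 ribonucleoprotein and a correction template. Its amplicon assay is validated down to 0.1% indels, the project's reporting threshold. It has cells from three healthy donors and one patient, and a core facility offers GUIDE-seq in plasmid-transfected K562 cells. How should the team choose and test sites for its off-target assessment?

Model answer. Assay sensitivity is the natural first concern, but it already meets the reporting threshold.

The harder issue is that discovery is offered in a system other than the one being treated. Evidence borrowed from a convenient model transfers only so far as the two share their vulnerabilities, and pushing the model harder does not ensure that they do.

K562 cells with sustained Cas9 expression look like a worst case. However, tag capture can miss rare cuts, and susceptibility may differ in progenitors, possibly owing to chromatin, repair or delivery. Relying on the core's list could undercount the edited sites, even to zero, while loci identifiable by homology carry indels.

The team should deep-sequence the union of GUIDE-seq hits and computational predictions in the therapeutic cells. A reasonable search allows up to three mismatches across the 19 PAM-proximal bases, and predicted sites stay in even when negative in K562. Editing should use the clinical nuclease, dose and delivery, with matched controls defining background at each locus. Weak signals need confirmation across donors, including the patient. The report should give the source and number of sites, state the 0.1% limit, and acknowledge that the panel is not exhaustive.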